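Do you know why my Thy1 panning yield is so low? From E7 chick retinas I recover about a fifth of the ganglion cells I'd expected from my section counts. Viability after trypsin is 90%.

The likeliest reason is too little Thy1 on the cell surface. At E7 many ganglion cells are newly born and express it weakly, and trypsin can reduce binding further while leaving viability excellent. I'd work through these in order:

1. The cells bind too weakly. Try papain at about 10 to 20 U/ml for 15 to 20 minutes at 37°C with DNase, followed by ovomucoid. If you keep trypsin, shorten the digestion and allow 30 to 60 minutes of recovery in warm medium.
2. The plate captures poorly. Confirm that the antibody recognises chicken Thy1, as the usual rodent clones cannot be assumed to. Coat untreated Petri dishes overnight with an isotype-appropriate secondary at about 10 µg/ml in Tris at pH 9.5, then add the primary. Pan for 45 to 60 minutes at room temperature, swirling every 15, and wash gently.
3. Cells are lost in handling. Clumps stay on the strainer and bound cells can remain after release, so check total cells per retina and inspect the dish after harvesting.
4. The expected number is too high. Central sections overestimate the whole retina at this age, and split nuclei inflate counts. If you counted with neurofilament, RA4, Islet1 or Hu C/D, recheck with Brn3a, since all four also label other young retinal neurons at E7. Even good panning recovers only part of the population.

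One run should locate the loss. Count the starting suspension, the unbound cells plus washes, and the released cells, then plate a little of each for two hours and stain for Brn3a, which is more specific but misses some ganglion cells. Few ganglion cells at the start implicates dissociation or the estimate, many in the unbound fraction means failed capture, and cells missing from both output fractions suggest handling. Live Thy1 staining of the unbound ganglion cells will separate weak antigen from a poor plate.

If Thy1 is simply low, use E8 to E9 retinas, or pool more eyes if E7 is essential. Bear in mind that your panned cells will be biased towards the more mature ones.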